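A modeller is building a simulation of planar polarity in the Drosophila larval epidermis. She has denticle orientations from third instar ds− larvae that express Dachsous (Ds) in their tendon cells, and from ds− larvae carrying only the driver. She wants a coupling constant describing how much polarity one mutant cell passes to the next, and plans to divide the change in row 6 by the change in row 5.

Each row's score arises from three contributions: the mutant's own pattern, any nonspecific effect accompanying the transgene, and signalling through bridges between Ds and Fat (Ft). Call these B, N and S, and score each larva as (anterior − posterior)/all denticles.

Expressing ds− larvae give B + N + S. Their baseline gives B. The planned ratio is therefore (N₆ + S₆)/(N₅ + S₅), which can be nonzero even when nothing passes between cells.

Isolating N requires animals in which S is zero. Drive the same construct in ft− larvae, where bridges cannot form. Because their B differs, also raise ft− larvae with driver alone. Then, for each row:

S = (expressing ds− − driver-only ds−) − (expressing ft− − driver-only ft−).

This assumes N is similar in both mutants. Obtain confidence intervals by resampling larvae within genotypes. Use S₆/S₅ as the coupling only if both rows shift specifically toward the tendon. If only row 5 does, simulate zero coupling, then try the largest value the interval allows, since weak relay remains possible.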